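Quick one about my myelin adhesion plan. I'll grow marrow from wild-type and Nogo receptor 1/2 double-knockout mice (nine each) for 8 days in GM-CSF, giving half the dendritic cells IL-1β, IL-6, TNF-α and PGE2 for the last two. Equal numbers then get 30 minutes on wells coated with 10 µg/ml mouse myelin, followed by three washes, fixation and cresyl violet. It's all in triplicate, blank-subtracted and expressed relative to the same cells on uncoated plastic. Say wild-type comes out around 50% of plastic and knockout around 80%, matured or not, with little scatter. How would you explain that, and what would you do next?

The simplest explanation is that myelin inhibits dendritic cell adhesion, and that NgR1, NgR2 or both mediate much of that inhibition. Adhesion falls by 50% in wild-type cells and by 20% in knockouts, so roughly 60% of the inhibition depends on these receptors, with or without maturation. I'd next find out which receptor is responsible.

Could the knockout cells just be stickier in general? Expressing each preparation relative to its own adhesion on plastic cancels a general difference in attachment or staining, and your raw plastic readings will confirm that the baselines are comparable. Both genotypes also meet the same coating and washes, so myelin simply masking the plastic wouldn't explain the gap. With nine mice each and little scatter, I'd trust it.

The mechanism is plausible, too. NgR1 binds Nogo-66, MAG and OMgp, while NgR2 binds MAG. In neurons, this signalling activates RhoA and ROCK, which in your cells could limit spreading and firm attachment. The remaining 20% could reflect other receptors, such as PirB, or the physical properties of the myelin coat.

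Compare single knockouts, and acutely block the receptors in wild-type cells, which should move adhesion towards 80%. Re-expressing the relevant receptor in knockout cells should bring it back towards 50%. Then try purified myelin ligands and a ROCK inhibitor such as Y-27632. If ROCK carries the signal, the inhibitor should largely close the gap between genotypes.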